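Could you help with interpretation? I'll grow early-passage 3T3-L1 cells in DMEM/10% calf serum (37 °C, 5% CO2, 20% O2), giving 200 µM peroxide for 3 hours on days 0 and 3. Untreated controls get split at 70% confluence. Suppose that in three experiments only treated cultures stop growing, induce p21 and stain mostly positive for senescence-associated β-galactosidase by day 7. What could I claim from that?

You could claim that repeated peroxide exposure induces a senescent phenotype in 3T3-L1 preadipocytes by day 7, consistent with stress-induced premature senescence.

Growth arrest, p21 induction and β-galactosidase staining support one another, and they persist four days after the last dose, beyond a typical brief stress response. Although 20% oxygen can stress mouse cells, the controls share it and keep dividing, so it cannot explain the difference. Confluence can also cause arrest and positive staining, but your controls are split, and this peroxide dose should halt treated cells early, leaving them subconfluent from a normal sparse seeding. Describe the arrest as sustained through day 7, the period you observed.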